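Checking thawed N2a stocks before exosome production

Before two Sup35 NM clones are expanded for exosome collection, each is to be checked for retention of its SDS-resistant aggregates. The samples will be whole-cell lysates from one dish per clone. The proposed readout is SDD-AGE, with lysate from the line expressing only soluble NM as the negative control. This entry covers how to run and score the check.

Extra controls and cross-linking are needed when exosome preparations are compared for assembly state, since SDD-AGE can hide differences between them and soluble-only exosomes smear when cross-linked. Here the samples are lysates and the question concerns SDS-resistant aggregates, so the proposed assay and control are right.

1. Lyse both clones and the soluble-only line in the same cold buffer with protease inhibitors, to limit degradation.
2. Clear debris with a gentle spin, because a hard spin can pellet aggregates.
3. Adjust the lysates to equal protein, so that a weak signal does not merely reflect underloading.
4. Add SDS sample buffer at room temperature. Do not boil, as heat can dissociate the aggregates.
5. Run the samples together on the SDS-containing agarose gel, transfer, and probe for NM.
6. Confirm that the soluble-only lysate shows just fast-migrating NM. It is an adequate negative control for other lysates.
7. Score a high-molecular-weight smear that is absent from the control as positive, and expand the clones that show it.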